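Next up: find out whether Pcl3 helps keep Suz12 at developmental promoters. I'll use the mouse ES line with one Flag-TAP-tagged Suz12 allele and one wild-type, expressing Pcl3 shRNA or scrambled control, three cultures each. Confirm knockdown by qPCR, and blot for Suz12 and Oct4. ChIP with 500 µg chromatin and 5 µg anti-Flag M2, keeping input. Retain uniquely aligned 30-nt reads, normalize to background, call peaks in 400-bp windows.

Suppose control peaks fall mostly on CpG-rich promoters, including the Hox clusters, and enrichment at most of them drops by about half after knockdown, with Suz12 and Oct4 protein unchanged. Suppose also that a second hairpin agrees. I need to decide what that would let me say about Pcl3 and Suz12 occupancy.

Anti-Flag reports only the tagged allele's product, so could its map misrepresent Suz12? The tag would have to redirect the protein, or the antibody would have to pull down mostly unrelated chromatin. Control peaks at CpG-rich promoters and Hox clusters are just where PRC2 belongs, which argues against both. The same tag and antibody are used in both arms, so a fixed difference in recovery might lose a few weak sites but would not halve enrichment after knockdown. The Flag ChIP is adequate for this comparison.

Unchanged Suz12 protein means the drop is not from having less Suz12, and unchanged Oct4 argues against gross differentiation. Agreement of a second hairpin makes an off-target effect unlikely.

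I could say that Pcl3 promotes Suz12 occupancy at most of its target promoters in these ES cells, including developmental ones, with knockdown reducing enrichment by about half. Whether it acts through recruitment or retention is a separate question, but Pcl3 is needed for full Suz12 occupancy at these sites.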